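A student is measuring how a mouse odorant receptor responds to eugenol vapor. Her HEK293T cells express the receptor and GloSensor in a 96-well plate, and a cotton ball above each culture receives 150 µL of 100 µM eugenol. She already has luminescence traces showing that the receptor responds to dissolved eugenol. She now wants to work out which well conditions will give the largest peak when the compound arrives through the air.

Begin with delivery. A volume V over an area A has depth h = V/A, and diffusion time scales as h²/D, where D is the diffusion coefficient. Reducing 50 µL, about 1.6 mm deep, to 20 µL should thus speed arrival roughly sixfold.

The reader, however, records light. Write the response as R(V) = G(V) × F(V), where F is receptor activation and G is the light the cells produce per unit of activation. Diffusion describes only F, so predicting a gain silently treats G as constant. Removing medium may lower G through drying, osmotic stress or substrate loss. Which dominates is unsettled, but she should expect R to fall about threefold at 20 µL.

It follows that she should start at 50 µL and keep V identical between wells, so that differences in R reflect activation.

That starting value rests on few receptors. To check it, she can vary V in 10 µL steps, including larger volumes that clear the cotton. She should subtract volume-matched unstimulated traces, divide by the peak difference at 50 µL, and compare at least three independent experiments.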